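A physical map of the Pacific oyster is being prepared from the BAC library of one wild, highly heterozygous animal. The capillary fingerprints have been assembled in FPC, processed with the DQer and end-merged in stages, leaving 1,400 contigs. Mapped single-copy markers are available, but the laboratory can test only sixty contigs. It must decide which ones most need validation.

Rank contigs by questionable (Q) clones divided by total clones, and test those above roughly 20% first, discounting tiny contigs with one Q. The DQer merely retries stricter cutoffs, so strong false joins from the initial build can persist where merge audits never look. Assay markers along each candidate, splitting when at least two clones anchor to each of two chromosomes or distant regions. Never split on Q fraction alone. Evidence for this threshold is thin and varies between laboratories, so test random low-Q contigs too and compare confirmation rates.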